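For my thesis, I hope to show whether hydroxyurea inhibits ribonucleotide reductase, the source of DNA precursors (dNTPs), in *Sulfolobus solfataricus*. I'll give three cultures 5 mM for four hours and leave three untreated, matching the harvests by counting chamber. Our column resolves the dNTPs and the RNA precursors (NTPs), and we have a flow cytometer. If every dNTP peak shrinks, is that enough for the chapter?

No, because your chamber counts damaged cells too, and that dose kills some. In this species, hydroxyurea shrinks raw NTPs along with raw dNTPs. Measured against total NTPs, dCTP drops by as much as half, but the other three dNTPs roughly double or triple. Labs don't all find the same response to slowed replication, so test yours as follows.

Run each culture through the cytometer with a dye that only damaged cells admit. Examine DNA content separately, as cell cycle changes affect pools. Collect 2.7 × 10¹⁰ cells on a filter and take them up in 0.7 mL of ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Quantify all eight peaks.

Above all, see whether total NTPs per intact cell stay level. If so, compare dNTP/total NTP between groups. If not, compare dNTPs per intact cell, since an NTP loss would imitate accumulation and a gain would imitate shortage.

Add a direct reductase assay if any dNTP is sharply down per intact cell. Otherwise, steer the chapter toward other causes of slow replication.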